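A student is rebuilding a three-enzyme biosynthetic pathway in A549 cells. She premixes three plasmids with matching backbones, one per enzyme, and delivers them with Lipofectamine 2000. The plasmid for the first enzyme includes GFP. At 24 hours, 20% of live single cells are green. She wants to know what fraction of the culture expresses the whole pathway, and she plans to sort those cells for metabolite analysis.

**1. The usual approach is to report the green 20%, which wrongly counts cells missing an enzyme. Why does this happen?**

Uptake does not guarantee expression. Even dark cells can hold thousands of plasmid copies, so neither whole-cell qPCR nor a Poisson model of copy number establishes co-expression. Expect only about half of expressing cells to detectably express all of three plasmids, and about a third all of four. Extra DNA tends to add toxicity without improving this.

**2. How should she identify and collect the right cells?**

She should give each plasmid its own reporter, avoiding channels where the metabolite fluoresces, or combine genes if channels are scarce. Single-plasmid transfections supply compensation. Each threshold comes from a fluorescence-minus-one control containing the other two plasmids. She then gates live singlets above all three thresholds, reporting all-positive and any-positive fractions separately.

A pilot should compare fixed total DNA with a full dose of each plasmid for all-positive yield, geometric mean intensity and toxicity. She sizes the sort from the all-positive fraction. Afterward, she reanalyzes purity and compares metabolite output from complete, partial and negative cells.

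**3. What can she estimate from her existing data?**

Complete fraction = marker-positive fraction × c / [c + q(1−c)].

Here c is the all-positive share of cells expressing anything, and q is the share of partial expressers showing GFP. For n plasmids that behave alike, q lies between 1/n and (n−1)/n. Assuming c = 0.5, with q from 1/3 to 2/3, her 20% becomes 12–15%.

She must label this a derived estimate. The assumed c rests on one cell line and reagent under unoptimized conditions. More efficient transfection may raise it, and dim reporters can make complete cells look partial, so she should measure it in a parallel three-color transfection.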